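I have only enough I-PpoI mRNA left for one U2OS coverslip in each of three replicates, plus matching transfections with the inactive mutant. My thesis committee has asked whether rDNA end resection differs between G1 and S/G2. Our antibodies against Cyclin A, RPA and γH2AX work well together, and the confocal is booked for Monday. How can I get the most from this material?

Fix two hours after adding the mRNA. Most nucleoli should already have caps, while substantial RPA is still almost exclusive to S/G2. From roughly four hours, G1 cells can acquire it too, perhaps through repeated cutting, so waiting for stronger staining shrinks the difference.

Check that γH2AX is comparable between Cyclin A-positive and negative cells. Set your RPA cutoff from the mutant, and compare the percentage of damaged cells exceeding it in each group. When more mRNA arrives, run 0, 1, 2, 4 and 6 hours, treating any delayed G1 response as its own finding.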